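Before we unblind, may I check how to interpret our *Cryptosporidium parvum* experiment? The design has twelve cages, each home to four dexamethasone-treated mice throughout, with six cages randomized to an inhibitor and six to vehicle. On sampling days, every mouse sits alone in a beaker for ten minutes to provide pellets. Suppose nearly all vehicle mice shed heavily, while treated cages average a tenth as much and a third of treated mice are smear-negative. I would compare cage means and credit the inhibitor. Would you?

Yes, provided the comparison of cage means supports the difference.

Low counts with a sizable share of negative smears also occur without any drug when dexamethasone-treated mice infected with *C. parvum* are housed singly. Had your treated animals lived alone while the controls lived together, housing could have produced that very pattern. Yours live in fours in both arms from start to finish. Ten minutes in a beaker is a normal way of collecting pellets from grouped mice, and your heavily shedding controls would have had the same handling.

Carry on with the analysis you intended. Finish counting while still blind, average the repeated counts for each mouse, and then take the mean of each cage. Keep the negative animals in, since they are part of the response. Compare the six treated values with the six vehicle values, and give the reduction with its confidence interval. Wide variation among cagemates is usual and is no reason to discard a cage.

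If the interval excludes no effect, conclude that the inhibitor reduced oocyst shedding.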